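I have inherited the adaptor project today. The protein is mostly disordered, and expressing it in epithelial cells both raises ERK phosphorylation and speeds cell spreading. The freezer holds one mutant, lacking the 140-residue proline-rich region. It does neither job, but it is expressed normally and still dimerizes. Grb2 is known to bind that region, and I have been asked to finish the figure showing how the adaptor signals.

First I need small deletions across the whole missing region and both flanks, with no gaps. I will start at 10 to 25 residues each and subdivide any that lose activity. The big deletion could have disabled an intact neighbor or mislocalized the protein, whatever the blot and dimerization show. For now, my legend says only "inactive mutant."

Alongside these, I will truncate one isoform progressively from each end to find the smallest working fragment. If it lacks the proline-rich region, that region is not essential. Everything gets the same tag, since short pieces may lose our antibody's epitope.

For each readout I will compute (mutant − empty vector)/(wild type − empty vector) from the same run, using replicate scatter to tell weak from dead.

How will I read the results? A hit inside the old interval supports the old assignment. Hits only in a flank, plus a fragment containing that flank that works alone, move the activity there. No hits would leave redundancy, spacing or folding, which I would separate with more fragments.

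A hit could also mean that I merely shortened a linker, so I will refill it with scrambled or unrelated residues of equal length. Rescue means a probable spacer, and failure means the sequence probably matters. ERK and spreading need separate verdicts, because one could need length and the other sequence.

Only then will I compare Grb2's binding sites with the map, mutate several different contacts, and check for lost binding in our cells. Signaling without binding would count against Grb2 without naming an alternative.

I am finished when the required segment lies within the smallest active fragment, the replacements are tested, and I have checked that fragments stay silent in normally unresponsive cells. If the trail enters a compact fold, I will switch to surface substitutions.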